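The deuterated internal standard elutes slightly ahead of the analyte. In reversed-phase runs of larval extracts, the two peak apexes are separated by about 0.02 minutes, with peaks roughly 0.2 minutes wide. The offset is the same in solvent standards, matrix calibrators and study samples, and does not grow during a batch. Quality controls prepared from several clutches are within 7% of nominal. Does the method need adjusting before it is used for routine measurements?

No, the method does not need adjusting. Deuterated compounds commonly elute slightly ahead of their unlabeled counterparts in reversed-phase chromatography, because deuterium makes them interact a little more weakly with the stationary phase. Your offset is about 1.2 seconds, or a tenth of the peak width, so the two peaks overlap almost entirely.

A shift matters only when the analyte and standard experience different ion suppression, which can happen if they elute on the edge of a sharp matrix peak. That would typically show up as bias or scatter between different sources of matrix. Your QCs from several clutches test this directly, and agreement within 7% is comfortably inside the usual 15% limit. The constant offset across solvent, calibrators and samples is also just what an ordinary isotope effect should look like.

For routine use, give each compound its own expected retention time in the processing method, and make sure the integration windows capture both peaks fully. Record the 0.02 minute offset as expected behavior, together with an overlaid chromatogram and the clutch QC results, so the explanation is ready for a reviewer or the next analyst. The reported offset may occasionally move by a scan or so, simply because it is close to the interval between data points.

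Normal batch checks are enough from here. Run blanks, matrix calibrators and duplicate low, middle and high QCs, and look over the internal standard areas across the run. It is worth freezing aliquots of one pooled QC preparation, within its established stability period, so you can compare batches over time.

I would revisit the question only after a substantial change, such as a different column chemistry, gradient or extraction, or many more larvae per sample. Repeating the QCs in several clutches would then tell you whether the correction still holds. On your present results, there is no reason to buy a carbon-13 standard or force exact coelution, and you can start measuring samples.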